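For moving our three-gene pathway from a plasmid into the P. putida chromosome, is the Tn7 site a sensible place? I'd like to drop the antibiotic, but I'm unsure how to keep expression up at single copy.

Yes, the Tn7 site downstream of glmS is a good choice. Insertion is site-specific, generally harmless and stable without selection. A stronger promoter often makes up for the lost copies, and the reduced burden helps too.

1. Build the operon in a mini-Tn7 vector with three promoter strengths. The BG series from Zobel and colleagues was characterised at this site in P. putida. If an intermediate is toxic, use an inducible system such as rhamnose instead.
2. Give each gene a strong ribosome binding site, put a bicistronic translational coupler before the first, and flank the operon with terminators.
3. Deliver it with a transposase helper such as pTNS2, by electroporation or mating, and select on about 30 µg/mL gentamicin if that is your marker.
4. Confirm both junctions by PCR and sequence the insert, since strong constitutive constructs can pick up mutations during cloning. Use an FRT-flanked marker if you want to remove it afterwards.
5. Compare three clones per design with the plasmid strain by product titre, then retest after about 50 generations without antibiotic.

If titre falls short, supply each gene separately on a plasmid to find the limiting one, then integrate a second copy elsewhere. If all three need high dosage, a plasmid complementing a pyrF deletion gives antibiotic-free selection in minimal medium.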